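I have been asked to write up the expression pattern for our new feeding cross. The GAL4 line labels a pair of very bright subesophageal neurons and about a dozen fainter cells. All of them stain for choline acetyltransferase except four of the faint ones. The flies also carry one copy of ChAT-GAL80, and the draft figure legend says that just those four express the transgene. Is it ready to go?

I cannot sign off on that yet. GAL80 has to bind enough GAL4 to shut a cell down, and ChAT staining does not tell me that it will. The faint cholinergic cells will probably go dark, but my bright pair could stay on. I will image this exact genotype beside siblings without GAL80, co-stain for ChAT, and follow the pair's axons as well as their somata. If they persist, I will try a second GAL80 copy and look again. The legend will name whichever cells I actually see.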